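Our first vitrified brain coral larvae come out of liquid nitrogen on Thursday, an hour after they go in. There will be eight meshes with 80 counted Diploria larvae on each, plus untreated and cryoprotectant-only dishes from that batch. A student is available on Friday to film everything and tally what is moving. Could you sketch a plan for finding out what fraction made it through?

Book Friday for measuring as well as tallying. A vitrified larva can apparently break into several pieces, each with a convincing shape and swimming pattern. Sixty swimmers could thus come from far fewer than sixty larvae, however carefully you loaded the mesh.

At 24 hours, have your student count only bodies that travel forward and match the controls in shape. Then photograph an unbiased sample of roughly 100 swimmers from each group against a micrometer scale, in shallow wells with a flat meniscus. Fit ellipses and compute V = (4/3)πb²c, taking b and c as the long and short semi-axes. Do not judge by eye, as losing half the volume shortens a body by only about a fifth.

Overlay the volume distributions. Much smaller bodies after warming, without similar shrinkage from cryoprotectant alone, point to fragmentation. This has been described in very few corals, so yours may differ.

Give 100 × swimmers/80 together with the ratio of warmed to untreated median volume. If size has fallen, label the percentage swimmer yield and explain that whole-larva survival could be considerably lower.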